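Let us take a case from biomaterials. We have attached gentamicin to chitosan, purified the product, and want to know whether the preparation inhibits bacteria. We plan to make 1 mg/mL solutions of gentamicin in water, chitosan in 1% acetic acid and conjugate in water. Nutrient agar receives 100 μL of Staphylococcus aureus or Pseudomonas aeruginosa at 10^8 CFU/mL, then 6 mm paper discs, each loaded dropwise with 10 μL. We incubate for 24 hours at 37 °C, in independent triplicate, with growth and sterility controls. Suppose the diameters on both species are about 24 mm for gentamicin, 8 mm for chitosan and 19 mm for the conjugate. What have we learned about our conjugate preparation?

In disc diffusion, material moves from the paper into the agar while the bacteria grow, and a clear zone forms wherever its concentration is high enough to stop them. The diameter therefore reflects both antibacterial activity and ease of movement. Each of our discs carries 10 μg of material. Gentamicin is small and diffuses readily, so its 24 mm zone shows that the assay is working. Chitosan is a large polymer that dissolves poorly near neutral pH, and its 8 mm zone extends only 1 mm beyond the edge of the disc.

We might wonder whether that narrow rim comes from the acetic acid. Ten microlitres of a 1% solution supplies roughly 100 μg of acid, which could explain some or all of it, so we would not credit that zone to chitosan itself. For the acid to alter our conclusion about the conjugate, however, it would have to be on the conjugate disc in a substantial amount. Our conjugate is purified and dissolved in water. Moreover, the disc carrying the full dose of acid clears only 1 mm beyond its edge, whereas the conjugate clears 6.5 mm. The acid cannot explain the result we care about.

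With a normal lawn on the growth controls, clean sterility controls and agreement across three independent experiments, we can read the 19 mm zones as real inhibition. They are smaller than those of gentamicin, which is unsurprising when only part of the preparation's mass is antibiotic and polymer-bound material diffuses slowly. For the same reasons, we do not turn the diameters into a potency ratio.

We have learned that our conjugate preparation, applied in water at 10 μg per disc, clearly inhibits both Staphylococcus aureus and Pseudomonas aeruginosa under these conditions.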